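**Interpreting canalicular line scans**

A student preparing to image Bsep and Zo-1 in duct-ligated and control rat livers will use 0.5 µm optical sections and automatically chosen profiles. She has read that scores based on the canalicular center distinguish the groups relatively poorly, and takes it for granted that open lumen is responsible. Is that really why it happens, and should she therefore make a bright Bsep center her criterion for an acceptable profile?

Center ratios do separate these groups less sharply than junction ratios, but the reason is less secure than the effect. Her explanation is the leading one, since open lumen and Bsep-depleted microvilli both look dim. Changes in canalicular shape might also help the junction ratios.

Demanding a bright center would select on the very signal being measured. She should instead filter on Zo-1, keep the 20–30 profiles per image with the best peak symmetry and valley depth, and divide Bsep at the Zo-1 peaks by nearby cytoplasmic Bsep, leaving the center out.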